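A thousand bases of flanking DNA customarily accompany each side of a gene used to train gene-finding software. That length can cost the program SNAP considerable accuracy in locating exons, while scarcely affecting its rival GlimmerHMM. The cause is unknown. More generally, a contest held at one setting partly measures how well that setting suits each entrant.

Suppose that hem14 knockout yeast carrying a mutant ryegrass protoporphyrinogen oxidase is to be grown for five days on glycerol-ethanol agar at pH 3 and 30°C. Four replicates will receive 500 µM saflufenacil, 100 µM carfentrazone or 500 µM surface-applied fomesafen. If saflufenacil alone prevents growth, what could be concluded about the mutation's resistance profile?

The doses vary, but all the entrants share one acidity, and those least suited to it will underperform. The herbicides stand where the programs did, with pH in place of flank length. Which ones suffer has to be learned by experiment: pH 3 helps saflufenacil but weakens carfentrazone, and fomesafen can fail against yeast regardless of pH. An unmutated enzyme might thus give the same pattern, and the mutation would be wrongly credited with two resistances.

No resistance can be claimed until each herbicide has a pH and dose that nearly eliminate wild-type growth, which may take 200–600 times the enzyme IC50. Test wild type at pH 3 and pH 6, halving and doubling the planned doses. Expect to retain pH 3 for 500 µM saflufenacil and to move 100 µM carfentrazone to pH 6. Then compare the mutant with wild type, scoring both against matched herbicide-free plates. If wild type tolerates fomesafen throughout, settle that part of the profile with enzyme or plant assays.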